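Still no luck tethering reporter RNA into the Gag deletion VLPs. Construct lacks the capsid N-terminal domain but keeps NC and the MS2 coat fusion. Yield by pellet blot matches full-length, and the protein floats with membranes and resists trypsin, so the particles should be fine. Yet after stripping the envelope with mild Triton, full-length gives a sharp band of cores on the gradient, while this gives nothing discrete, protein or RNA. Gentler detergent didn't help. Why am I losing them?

You may have no VLPs to lose. Without the capsid N-terminal domain, HIV-1 Gag expressed alone can form broad membrane patches and no recognisable particles, yet give a strong pellet band. It probably leaves on vesicles or membrane fragments, which could also float and resist trypsin. Even gentle detergent would then leave no discrete core.

This may depend on your expression system, so check first by thin-section EM of producer cells fixed at about 48 hours, with full-length alongside. Look for spherical buds and shells roughly 100 nm across. Examine the pellet by cryo-EM too, since sections can miss rare or irregular particles. If you see only patches and vesicles, restore the domain or try co-expressing full-length Gag, starting at 3:1 over the deletion, and image again.

Meanwhile, split one prep, with full-length alongside, and run these tests:

- Spin with and without Triton, then blot pellet and supernatant. Gag turning soluble means there is no stable shell. If it still pellets, check every gradient fraction and the tube bottom for irregular assemblies or aggregates.
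- Treat intact material with RNase, with and without Triton, then inactivate it and measure reporter by RT-qPCR. Include DNase, no-RT and no-stem-loop controls. Stem-loop-dependent RNA that is protected until you add detergent means tethering already works, though the carrier could be a vesicle.

If it does work and you only need delivery, skip stripping, purify on iodixanol and test delivery directly. Don't call the material VLPs without images.

If the reporter is absent even from confirmed particles, check its expression and that the stem-loop repeats survived cloning, then try a tandem coat dimer. NC may compete by loading cellular RNA, but it also supports assembly, so keep it for now.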